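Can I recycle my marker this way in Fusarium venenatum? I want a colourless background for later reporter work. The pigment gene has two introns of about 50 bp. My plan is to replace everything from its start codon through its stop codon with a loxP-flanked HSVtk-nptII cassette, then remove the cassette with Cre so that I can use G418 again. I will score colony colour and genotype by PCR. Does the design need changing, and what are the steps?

Your design is fine as it stands.

The time to worry about leftover loxP is when a gene must work again after excision. In Fusarium, a scar inside a short intron can substantially impair function even with the splice signals intact. Results differ between labs, so people who need reversibility should insert just upstream of the start codon and check recovery beside the wild type.

You are replacing the entire coding region, and both introns go with it. Whether an intronic scar does its harm by folding or by adding length, your locus will have no intron to affect and no gene to recover. Ordinary marker recycling applies.

1. Transform with the deletion construct and select on G418, using 30 mg/L as the starting dose.
2. Confirm correct replacement and loss of colour, then single-spore purify twice to obtain a uniform line.
3. Prepare protoplasts at 10^8/mL. PEG-transform 100 µL with about 5000 units of Cre in place of DNA, and run the usual no-Cre control.
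4. Take 600 µL of the finished mixture, which totals about 6 mL, and plate it in 15 mL of regeneration medium.
5. After 2 hours, overlay with 15 mL containing 123 µg/L 5-fluoro-2'-deoxyuridine (FdU). This selects against cells that still carry HSVtk.
6. After 4 to 7 days, transfer colonies to minimal medium with 12.3 µg/L FdU. Pick generously, since up to about half fail to grow there. Most of those that survive have excised correctly.
7. Genotype them with a three-primer PCR designed to separate the wild-type, cassette-bearing and excised alleles.

The colonies you want will remain colourless and give the excised band. Freeze one of those as your background strain, and go on to the reporter transformation with G418 selection.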